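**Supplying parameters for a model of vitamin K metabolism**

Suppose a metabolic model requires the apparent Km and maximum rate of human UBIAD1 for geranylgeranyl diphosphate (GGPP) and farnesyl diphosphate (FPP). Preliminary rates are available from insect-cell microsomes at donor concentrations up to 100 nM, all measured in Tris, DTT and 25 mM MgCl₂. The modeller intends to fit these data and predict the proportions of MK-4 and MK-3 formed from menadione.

Settle the magnesium concentration before fitting anything. A common buffer appears impartial, but this one pushes the two reactions in opposite directions. Microsomal MK-4 synthesis is greatest without added Mg²⁺, while the use of FPP, like that of geranyl diphosphate, improves up to 30 mM. The model would inherit a bias toward MK-3.

Assay the donors separately at 100 nM in 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, adding 0, 0.1, 1, 10 or 30 mM MgCl₂. Express the GGPP penalty as 1 − (supplemented rate / unsupplemented rate). Pay particular attention to 1 mM and below, where free cellular magnesium usually lies.

Next, collect saturation curves both in a shared buffer and at each donor's optimum, labelling every parameter with its magnesium concentration. The apparent Km for GGPP, roughly 175 nM, is an extrapolation, so extend well beyond it and repeat the titration at the highest donor level.

These trends have not held in every laboratory or preparation. Establish the pH and magnesium dependence of your own material before passing on any constants.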